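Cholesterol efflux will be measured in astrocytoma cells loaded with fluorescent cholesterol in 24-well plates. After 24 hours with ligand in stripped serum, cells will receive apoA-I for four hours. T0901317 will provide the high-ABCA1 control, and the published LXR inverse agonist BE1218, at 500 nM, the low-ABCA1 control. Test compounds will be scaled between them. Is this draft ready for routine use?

Comments: One end of the scale has been assigned by reputation. A ligand's effect depends on the receptor's partners as well as on the ligand, which is probably why even chemical siblings with one label can send a gene opposite ways.

The doubtful end is the low one. BE1218 partially activates an ABCA1 reporter in astrocytoma cells, unlike its relatives GSK2033 and SR9238, which suppress it. If efflux follows, your low control will exceed vehicle, and inactive test compounds will look like powerful inhibitors. The evidence is slim, disagrees with earlier reports and concerns transcription, so this needs a pilot. The published label is insufficient grounds for choosing the control.

1. Titrate all three sulfones up to 1 µM in your cells and medium, beside vehicle and T0901317.
2. Measure ABCA1 mRNA and viability, scoring vehicle as zero and the T0901317 maximum as 100, and retaining negative values.
3. Corroborate inducers by SRC1 recruitment to LXRβ.
4. Adopt a ligand that scores below zero at its working dose, and confirm that it lowers efflux.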